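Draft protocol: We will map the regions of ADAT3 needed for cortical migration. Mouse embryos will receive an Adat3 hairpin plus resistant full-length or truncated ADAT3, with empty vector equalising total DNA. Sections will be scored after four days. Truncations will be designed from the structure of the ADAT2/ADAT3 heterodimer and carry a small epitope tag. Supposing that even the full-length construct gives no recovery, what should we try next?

Comments: Unequal DNA loads would be many people's first suspect, but your filler plasmid rules them out.

Notice instead that the working unit contains two proteins and the protocol resupplies one. Subunits that depend on each other have to be available together, and one produced in excess can be left unassembled and useless. This probably happens to added ADAT3, which tends to aggregate without ADAT2 in vitro, although the explanation is only inferred for neurons.

Your supposed disappointment is therefore the expected outcome. It would tempt you to change hairpins or simply add more ADAT3, and meanwhile every truncation would appear to have lost something essential.

A failed single-subunit rescue does not show that the hairpin is off-target. In this system, positioning recovers when ADAT2 is supplied as well, despite its never having been knocked down. Revise as follows.

1. Keep the hairpin, and obtain an ADAT2 plasmid whose promoter matches that of ADAT3.
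2. Compare knockdown plus empty vector, ADAT3, ADAT2 or both against a non-targeting control. Also test ADAT2 and the pair without knockdown.
3. Titrate full-length ADAT3 with ADAT2 present. Try 0.75 µg/µl first, as 0.5 may rescue only partly, though the evidence on dose is thin.
4. Once the pair rescues, introduce the truncations, always with ADAT2, and check that their soluble protein levels are comparable.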